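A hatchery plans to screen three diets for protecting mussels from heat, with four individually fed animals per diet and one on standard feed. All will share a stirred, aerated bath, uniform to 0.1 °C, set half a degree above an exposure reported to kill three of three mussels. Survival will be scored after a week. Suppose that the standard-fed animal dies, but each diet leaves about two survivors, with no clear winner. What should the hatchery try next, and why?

Model answer. Uneven heating is the obvious worry, but a bath uniform to 0.1 °C offers no cool refuges.

The weak point is that one quantity, survival on standard feed, is being treated as known. When an analysis is built on a wrong fixed premise, whatever it estimates shifts to cover the discrepancy. For example, a model that imposes discrete generations on a continuous microbial culture can trace a strongly favoured variant's spread closely while exaggerating how often the variant arises, because that rate soaks up the timing errors.

Here the premise is total mortality, and the estimate is each diet's benefit. The hatchery might conclude that all three save half the stock, and spend a season refining doses. Yet three useless diets would look just the same if half of all mussels survived anyway, and the lone control would then die half the time. That is only a suspicion until standard-fed animals are properly tested.

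The next run should do this. Three published deaths put the one-sided 95% upper limit on survival at 1 − 0.05^(1/3), or 63%, and the extra half degree does not establish lethality. Record the screen as showing no evidence either way. Then choose one diet and size a concurrent, randomised control group on the expectation of survivors. About 26 mussels per group gives 80% power for 90% against 50%. If only twelve are available, use six and six, accepting that only a very large benefit will show.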